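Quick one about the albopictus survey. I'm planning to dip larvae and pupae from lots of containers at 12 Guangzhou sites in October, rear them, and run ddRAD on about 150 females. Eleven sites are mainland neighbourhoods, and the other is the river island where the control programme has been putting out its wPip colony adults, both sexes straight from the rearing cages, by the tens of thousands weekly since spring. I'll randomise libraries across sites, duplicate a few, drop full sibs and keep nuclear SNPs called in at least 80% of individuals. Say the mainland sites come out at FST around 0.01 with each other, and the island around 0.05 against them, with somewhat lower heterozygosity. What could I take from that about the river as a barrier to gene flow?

I start with a larva in an island container in October and ask who its mother was. Since spring, tens of thousands of colony adults have arrived weekly, including females, and nothing described sterilises them. A released female mates, bites, lays in the containers I would dip, and passes wPip to her offspring. She can breed with colony males and, assuming the usual line that also carries the native Wolbachia strains, with wild males. A wild female mated to a colony male lays eggs that mostly fail to hatch. Both numbers and incompatibility therefore favour colony descendants, over many warm-season generations.

That larva probably carries substantial colony ancestry, from a stock shaped by its founders and by drift in cages. Could this account for an FST of 0.05? Differentiation scales roughly with the square of the ancestry fraction, so a colony at an illustrative 0.15 from the mainland would need to contribute only about half the island's genes. That is entirely plausible at this release rate, and heavy colony ancestry could also lower heterozygosity. Keeping nuclear SNPs doesn't help, because the released mosquitoes contribute chromosomes too, and dropping full sibs leaves the shared ancestry in place. Even a colony backcrossed to local mosquitoes will have drifted since.

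So I could take essentially nothing about the river from this result. My likeliest reading is that I had sampled the release stock and its descendants, and I would expect that pattern even if mosquitoes crossed freely. I would test every female for wPip with a specific PCR, genotype colony adults alongside them, and estimate ancestry. Any wPip-negative island females without colony ancestry would be informative, although probably scarce and enriched for recent immigrants. To test the river itself, I would want pre-release specimens, or untreated islands and opposite-bank sites compared with same-bank pairs at similar distances.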